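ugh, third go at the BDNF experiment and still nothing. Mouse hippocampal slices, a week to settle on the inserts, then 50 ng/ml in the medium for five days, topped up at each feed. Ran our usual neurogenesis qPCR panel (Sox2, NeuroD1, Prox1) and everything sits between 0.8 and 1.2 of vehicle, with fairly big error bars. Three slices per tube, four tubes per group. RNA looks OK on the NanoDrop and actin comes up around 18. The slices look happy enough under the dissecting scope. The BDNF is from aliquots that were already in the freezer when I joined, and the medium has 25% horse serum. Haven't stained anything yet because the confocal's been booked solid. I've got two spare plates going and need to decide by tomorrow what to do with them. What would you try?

I'd switch to counting new neurons. Your panel could easily miss an effect, because whole-slice NeuroD1 can stay flat in culture even when neurogenesis collapses, mature granule cells express Prox1, and astrocytes express Sox2.

1. Use a few slices to test the BDNF tomorrow. Compare old stock, fresh or borrowed stock, and vehicle at 100 ng/ml, adding a drop on top for access. Blot for phospho-TrkB or phospho-ERK at 30 minutes. If only fresh works, bin the aliquots.

2. Split the rest between validated BDNF and vehicle within each plate. Give 10 µM EdU for the first 24 hours, fix 10 to 14 days later, and count EdU/Prox1 cells blind. Fixed slices keep for weeks in PBS with azide while you wait for the confocal. Meanwhile, try Dcx and Hes5 on leftover cDNA, trusting a change only if the counts agree.

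Next prep, start BDNF at plating, with freshly cut slices as the baseline, since much of the neurogenesis is lost during your settling week. Serum-free medium is also worth trying.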